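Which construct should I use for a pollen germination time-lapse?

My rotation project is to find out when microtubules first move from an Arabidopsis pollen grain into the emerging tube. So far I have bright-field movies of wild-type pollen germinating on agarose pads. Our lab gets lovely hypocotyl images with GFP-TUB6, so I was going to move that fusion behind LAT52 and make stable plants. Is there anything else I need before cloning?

**Best answer:** Keep LAT52, but use it to express mEGFP-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus. You need filaments visible on both sides of germination, and this marker provides them. Tubulin fusions mostly fill Arabidopsis grains with an even glow. Switching to pollen isoforms, native promoters, mutant backgrounds or EB1 is unlikely to help.

Pick a medium-bright line with filaments in grains and tubes, breed it to homozygosity, and verify normal germination, growth and fertility. Not every lab gets the same outcome, so compare both stages with anti-β-tubulin-stained wild type, watching for extra bundles.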